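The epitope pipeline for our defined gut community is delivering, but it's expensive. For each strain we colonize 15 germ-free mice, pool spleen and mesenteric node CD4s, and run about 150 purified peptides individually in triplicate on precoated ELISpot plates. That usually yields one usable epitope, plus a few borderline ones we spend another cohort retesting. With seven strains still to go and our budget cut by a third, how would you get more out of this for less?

I'd switch to pooled crude peptides and share cohorts between strains. Colonize with the whole community, check engraftment by qPCR, and use the same cells to screen several strains. Reserve monocolonization for those that give no response in company.

Order small-scale crude peptides and run 15 pools of ten in duplicate, at about 2 µg/ml per peptide with DMSO below 0.5%. Resolving two positive pools brings you to 70 wells per strain instead of 450, so two or three mice should supply what 15 do now. Buy purified material only for hits, and coat your own plates with a matched antibody pair.

Freeze spare cells from every harvest so that resolving pools needs no new cohort. For borderline hits, expand an aliquot with peptide for seven to ten days, adding IL-2 from day three, then retest against an irrelevant peptide. If a strain already has a good epitope, drop its borderlines. Confirm all the winners in one final cohort, checking for cross-reactivity between strains.

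Before switching, try a solved strain to see whether its epitope survives pooling and frozen cells. Compare spleen and mesenteric nodes separately in that run, since spleen may be diluting your responders. If the signal is too weak, screen in MHC-matched conventional mice and save the germ-free animals for validation. Immunize them with pools of your best peptides in adjuvant, since whole bacteria may leave specific cells too rare to detect. Recall with peptide and separately with killed bacteria to test natural processing, requiring both responses to exceed those of adjuvant-only mice.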